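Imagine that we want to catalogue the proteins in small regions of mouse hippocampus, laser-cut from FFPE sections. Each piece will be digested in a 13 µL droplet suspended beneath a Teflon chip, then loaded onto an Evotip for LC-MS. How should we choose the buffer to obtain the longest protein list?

A protein is identified only if its peptides survive preparation, clean-up and detection. An additive's value is therefore its net effect across all three, so limiting adsorption cannot alone justify the customary detergent, dodecyl maltoside (DDM). For FFPE breast cancer handled this way, that net effect is negative even at 0.02%.

Hence start with DDM-free 25 mM triethylammonium bicarbonate. Since labs' findings disagree and brain may behave differently, prepare five matched regions with 0.02% DDM alongside five without, and search each set alone. Omit DDM unless its gain exceeds replicate variation.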